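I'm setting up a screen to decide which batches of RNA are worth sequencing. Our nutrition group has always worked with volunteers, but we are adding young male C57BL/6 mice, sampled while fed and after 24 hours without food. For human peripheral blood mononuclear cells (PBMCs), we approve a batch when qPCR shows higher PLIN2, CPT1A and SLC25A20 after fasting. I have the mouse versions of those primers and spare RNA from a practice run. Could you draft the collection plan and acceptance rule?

Change the genes first, because your current rule could discard good mouse batches. After a 24-hour fast, mouse PBMCs show no clear rise in Cpt1a or Slc25a20, and Plin2 goes down. Why these PPARα targets differ between species is unknown.

1. Base acceptance on lower Srebf1, Insig1 and Scd1. They report the repression of SREBP-1 lipid synthesis that follows declining insulin.

2. Try them on your practice RNA. Support for this panel is thin and other labs have had mixed results, so confirm that it works in your colony. Establish how far each gene drops and whether fed levels sit comfortably above the detection limit. Repeat this if you change sex, strain, diet or fast length.

3. Test any further candidate in mouse PBMCs themselves. Neither a liver response nor a human blood response guarantees a usable marker.

4. Bleed fed mice two hours after lights-on, then bleed the same animals at that hour about a week later, at the end of their fast. If baseline animals have already gone without food, the decrease may be hidden.

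5. For each sample, subtract mean reference Ct from target Ct to obtain ΔCt. Subtract fed from fasted ΔCt to obtain ΔΔCt, and report 2^(−ΔΔCt). Look for values below one across the batch, since an animal with low starting expression may change little.

6. Record separate evidence of fasting. Expect reduced glucose and insulin, blood β-hydroxybutyrate around 1 mM and weight loss of about 13%.

Approve a batch when those physiological changes accompany a fall in the three genes. Unchanged Cpt1a or reduced Plin2 is no reason to withhold it. If the mice clearly fasted but the panel did not move, investigate baseline food intake, assay sensitivity and cell composition. Shifts in cell populations can also contribute to any change you see in bulk RNA.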